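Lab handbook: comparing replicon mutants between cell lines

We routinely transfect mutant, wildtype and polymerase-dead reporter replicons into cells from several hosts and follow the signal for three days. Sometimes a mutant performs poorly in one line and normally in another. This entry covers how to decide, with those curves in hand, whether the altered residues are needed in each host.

Sequence RNA from the permissive cells before calling residues dispensable. Wildtype revertants can take over and supply the signal. How often this happens is poorly known, so check each case.

1. Save input transcript and harvest RNA at 4, 12, 24, 48 and 72 hours, because early samples alone can miss takeover.
2. Digest template DNA, then sequence RT-PCR products spanning the mutations from the input and all signal-positive samples. Include a reaction without reverse transcriptase to expose DNA carryover.
3. Read the traces, because consensus calls conceal mixtures. Calculate wildtype peak height over summed heights, remembering that Sanger sequencing can miss fractions under about 10 to 20 percent.
4. Confirm that RNA levels clearly exceed the polymerase-dead control. Otherwise, sequence later samples or the negative strand, since residual input masks revertants.
5. If wildtype increases, record reversion and reject those readings as mutant fitness, because the substitutions are costly here too. Repeat from a fresh, verified clone to address contamination.
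6. If the mutation persists, sequence the entire replicon for compensatory changes. Accept tolerance only with stable sequence and normal early kinetics, and compare wildtype between lines, since weak amplification can exaggerate a general defect.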